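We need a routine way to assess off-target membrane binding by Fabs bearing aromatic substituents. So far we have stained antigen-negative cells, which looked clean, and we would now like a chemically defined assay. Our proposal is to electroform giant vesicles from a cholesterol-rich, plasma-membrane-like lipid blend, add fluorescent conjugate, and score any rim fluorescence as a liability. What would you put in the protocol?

Copying the cell's lipids is customary, but it omits the glycocalyx that probably keeps these conjugates off cells. Cholesterol actually encourages their sticking, so bare vesicles can exaggerate risk. Build in roughly 3 mol% DSPE-PEG2000 as a substitute coat. Because the supporting evidence is narrow, try 0–5 mol% without peptide, using your stickiest conjugate at working concentration. Keep the smallest amount that lowers membrane intensity divided by background to the unmodified Fab's value. Then verify that adding intact epitope gives binding, an alanine mutant does not, and cells show the same specificity.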